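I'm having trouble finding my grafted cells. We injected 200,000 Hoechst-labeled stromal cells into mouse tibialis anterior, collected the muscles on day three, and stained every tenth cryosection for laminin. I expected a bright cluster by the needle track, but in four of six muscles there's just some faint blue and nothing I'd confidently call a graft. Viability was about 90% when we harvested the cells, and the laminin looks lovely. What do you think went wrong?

My best bet is that most cells died or leaked out, and the Hoechst was too poorly retained to reveal the survivors. Heavy loss within days is common after intramuscular injection. Hoechst also leaves both living and dying cells and labels host nuclei, so faint blue neither proves nor excludes a graft, and even your two better muscles need confirming.

Delivery is the part you can most readily improve. Viability at harvest misses what happens while cells wait and settle in the syringe. Keep them on ice, inject within an hour, resuspend before each loading, and count viable cells in a leftover dose passed through the needle. Inject 10 to 20 µL slowly along the muscle's long axis with a 29 gauge needle, then wait 30 seconds before withdrawing.

You may also have lost signal during laminin staining, since washes and detergent spread Hoechst. Check this first by imaging spare sections near the track dry and unstained. A bright cluster there implicates processing. Sampling is less likely, as every tenth section should catch a graft that size, provided you cut through the whole muscle.

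To rescue these samples, use an independent donor marker if you have one, such as human-specific lamin A/C for human cells or Y chromosome FISH for male cells in female hosts. Add CD68 to see whether the blue sits in macrophages.

Next time, use GFP or tdTomato cells and fix the muscle in PFA before freezing to retain the protein. A covalent CellTrace dye is a reasonable three-day alternative. Collect two muscles immediately after injection, and others on days one and three, keeping some labeled cells in culture to check fading. Nothing at time zero points to delivery or detection, whereas a good graft that dwindles points to survival. In that case, try a Matrigel or fibrin carrier, and immunodeficient hosts if the donor is mismatched.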